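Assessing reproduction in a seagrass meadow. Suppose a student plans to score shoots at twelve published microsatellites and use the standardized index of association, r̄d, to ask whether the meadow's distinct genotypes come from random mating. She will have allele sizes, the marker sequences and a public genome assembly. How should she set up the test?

She should begin by placing the markers on the assembly with blastn, because the test assumes unlinked loci. Separately named microsatellites are known to overlap in a fungal panel, which makes this a risk to check in seagrass. Overlapping markers are tightly linked and probably bias r̄d toward clonality, to an unknown degree. If any overlap or sit close together, the first thing to try is retaining one per group, then redefining genotypes, clone-correcting and testing with 999 permutations. She should repeat with the alternative markers and, if pruning alters the conclusion, use the pruned result, noting any possible loss of power.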